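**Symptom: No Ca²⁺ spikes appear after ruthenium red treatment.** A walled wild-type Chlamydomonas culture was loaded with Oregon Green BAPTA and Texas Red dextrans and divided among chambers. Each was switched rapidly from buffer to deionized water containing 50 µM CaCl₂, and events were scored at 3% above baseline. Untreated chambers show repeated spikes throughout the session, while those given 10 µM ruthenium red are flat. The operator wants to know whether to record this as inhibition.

The usual approach is to read lost spikes as inhibition, which misleads if the assay would have been flat anyway. That can happen with wall-deficient strains, with a mild stimulus such as twofold dilution, or with a 10% cutoff that misses small spikes. Here the cells are walled, the shock is close to pure water, and untreated cells from the same loading spike at the 3% threshold. The ordinary reading therefore holds. Record that ruthenium red inhibited the response, and report responders and total cells for both conditions.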